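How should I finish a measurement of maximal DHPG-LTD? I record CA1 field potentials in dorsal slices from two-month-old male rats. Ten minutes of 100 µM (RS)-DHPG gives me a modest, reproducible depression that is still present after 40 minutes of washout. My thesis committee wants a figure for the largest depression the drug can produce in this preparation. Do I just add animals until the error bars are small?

LTD keeps growing well beyond the DHPG concentrations that nearly saturate receptor assays. Its EC50 is about 120 µM in dorsal CA1 and 70 µM in ventral CA1, so more animals would give you a precise estimate of roughly half your answer.

Go to 1 mM, and check the plateau at 3 mM. For the whole curve, include vehicle, 10, 30, 100 and 300 µM, always in separate slices. About 3.7 mg in 20 ml of saline makes 1 mM. Prepare it fresh and check the pH.

Keep your timings, and take input/output curves before and after treatment. Express LTD as the percentage decrease in the gradient relating EPSP slope to fibre volley amplitude. Fit a Hill equation with a free slope, and report its maximum only if it is well constrained and your highest two concentrations agree.

This guidance has a small evidence base, and nobody should assume selectivity in the millimolar range. Watch for changing volleys, and confirm that mGlu1 plus mGlu5 antagonists prevent the effect.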